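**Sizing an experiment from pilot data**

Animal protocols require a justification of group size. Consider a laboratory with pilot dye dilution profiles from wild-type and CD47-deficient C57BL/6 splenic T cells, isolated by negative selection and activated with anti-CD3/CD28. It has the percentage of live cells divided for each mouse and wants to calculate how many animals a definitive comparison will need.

A power calculation inherits any bias in its effect estimate. Depletion through CD49b, CD11b and B220 leaves immature NK cells that express none of them. CD47 deficiency increases both their abundance and their division in activated cultures, so an ungated difference mixes two lineages.

Because the distortion is poorly characterized, measure it first. Repeat the pilot with CD3, CD4, CD8 and NK1.1 staining of both genotypes, after isolation and after culture. Quantify NK1.1+ cells lacking the three T-cell markers, and take the effect size and variance from NK1.1-negative CD4+ and CD8+ cells.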